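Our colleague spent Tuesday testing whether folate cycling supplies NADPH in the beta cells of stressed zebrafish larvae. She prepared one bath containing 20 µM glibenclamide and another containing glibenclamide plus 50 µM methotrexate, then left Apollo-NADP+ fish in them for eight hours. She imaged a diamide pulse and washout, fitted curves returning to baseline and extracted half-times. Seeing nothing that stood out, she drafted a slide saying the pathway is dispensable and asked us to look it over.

This design cannot support the slide, chiefly because methotrexate went in too early. Stress seems to expand the NADP+ pool and recruit folate cycling to reduce it. Hours of methotrexate may also block NAD kinase, leaving no extra NADP+ to remain oxidised. That mechanism is inferred from sensor behaviour and needs checking with pool measurements.

She should repeat the eight-hour stress, adding methotrexate or vehicle just one hour before each fish is imaged. Her original co-treatment becomes a comparison arm, alongside unstressed controls and a positive control for slowing, 200 µM UK5099 for the last hour.

The analysis also needs changing. Acute methotrexate lowers the level that recovery reaches without detectably altering its half-time, and a fit forced to baseline confuses the two. She should leave the plateau free and subtract the last baseline anisotropy from the value ten minutes into washout. Half-time should refer to each fish's own recovery. Provided absolute baselines and diamide drops are comparable, a deficit confined to stressed, briefly inhibited fish would support a folate contribution.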